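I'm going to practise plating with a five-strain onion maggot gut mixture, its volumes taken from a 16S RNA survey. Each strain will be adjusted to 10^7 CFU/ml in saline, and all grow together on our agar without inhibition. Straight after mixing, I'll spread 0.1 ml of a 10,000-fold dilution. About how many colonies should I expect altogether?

You are turning sequence shares into cell shares, which overrepresents any species that yields more template per cell. That may well happen here. It matters when the mixture goes into larvae: RNA-based ratios can give worse survival than no bacteria, even where the same strains work in DNA-based ratios. Labs' findings differ, so for rearing you would start from DNA and check against natural-community and germ-free controls.

For skewed shares to change a total count, though, the stocks would have to differ in density, and yours are all the same. Whether the leading strain supplies a third of the volume or nine tenths, the mixture holds 10^7 CFU/ml. Your dilution brings that to 1,000 CFU/ml, of which you spread a tenth of a millilitre. Mix and plate as planned, and expect about 100 colonies.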